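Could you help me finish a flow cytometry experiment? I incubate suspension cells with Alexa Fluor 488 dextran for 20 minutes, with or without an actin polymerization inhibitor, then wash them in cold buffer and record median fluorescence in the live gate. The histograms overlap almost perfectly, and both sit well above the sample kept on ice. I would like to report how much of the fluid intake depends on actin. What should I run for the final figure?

Each event on your cytometer records the dextran a cell took in, less whatever it released before chilling. Release can be rapid, reaching about 40% in 5 minutes in S2R+ cells. There, Latrunculin A impairs release too, so a greater than 50% entry defect disappears with longer labeling. Your overlapping histograms could hide the same thing, although your line needs its own test.

Build the figure around a 1-minute pulse at 1–2 mg/mL. Handle tubes singly, stop each with excess ice-cold buffer, and subtract the matching ice control. If separation is poor, use more dextran without extending the time. Include 3, 5 and 10 minutes, keeping total inhibitor exposure at 30 minutes.

Next, load untreated cells for about 2 hours, wash, and resuspend in warm, dextran-free medium with inhibitor or vehicle. Chill aliquots frequently over the first 5 minutes. The initial fractional loss per minute gives k, and your pulse should be under 0.2/k.

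Provided early control uptake is linear, report one minus the treated-to-control ratio at the shortest pulse as the inhibitor-sensitive fraction.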